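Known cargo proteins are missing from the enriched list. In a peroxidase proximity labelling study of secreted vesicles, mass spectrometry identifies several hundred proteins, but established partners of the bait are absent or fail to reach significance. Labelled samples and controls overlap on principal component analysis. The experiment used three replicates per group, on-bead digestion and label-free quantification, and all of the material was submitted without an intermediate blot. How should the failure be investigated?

The likeliest explanation is that labelling or capture failed, leaving mostly bead background in both groups. Start with the existing data by checking the bait's raw intensity, since it should label itself and be strongly enriched.

If the bait is not enriched, run a small pilot and blot input, flow-through and eluate with streptavidin, using labelled cells as a positive control. No peroxide-dependent smear in the input points to labelling. Check when the reagents were added, since labelling in the dish can work on cells yet leave already secreted vesicles blank, possibly because they are so dilute. Confirm that the fusion is present and active in the vesicles, then concentrate, pellet and wash them before labelling with 500 µM biotin-phenol for 30 minutes and fresh 1 mM peroxide for one minute. A smear remaining in the flow-through points to capture, so remove free biotin-phenol before lysis and titrate the beads.

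If the blots look right, suspect background. Abundant serum proteins and vesicle markers in the controls call for cleaner vesicles and washes with 1 M KCl, 0.1 M carbonate and 2 M urea. Dominant streptavidin peptides call for fewer or protease-resistant beads.

If the bait is enriched, inspect normalisation, imputation and sample labels. Proteins found only in labelled samples may have been filtered out, and one failed replicate in three can erase significance. Also check topology, because the radicals do not readily cross membranes.

Repeat with four or five replicates, blotting a tenth of each before submission. If labelling stays weak, try TurboID for luminal cargo.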